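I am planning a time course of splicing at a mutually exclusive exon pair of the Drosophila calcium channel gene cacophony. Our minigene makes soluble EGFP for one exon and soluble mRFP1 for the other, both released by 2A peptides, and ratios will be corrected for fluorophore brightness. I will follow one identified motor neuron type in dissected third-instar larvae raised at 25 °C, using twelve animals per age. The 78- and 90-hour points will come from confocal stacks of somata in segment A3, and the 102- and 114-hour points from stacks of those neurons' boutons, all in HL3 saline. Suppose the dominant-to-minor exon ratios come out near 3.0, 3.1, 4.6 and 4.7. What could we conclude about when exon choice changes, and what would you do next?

Would these numbers show that exon choice shifts between 90 and 102 hours? The ratio is flat, steps up, and is flat again, but the step falls exactly where the imaging moves from somata to boutons. An unchanging neuron that reads about 3 in its soma and 4.6 at its terminals would give the same data.

Could the channel isoforms be trafficked differently? That would not explain it, because the 2A peptides release soluble reporters, provided separation is efficient. Could it be animal variation? Twelve larvae per age should reveal that, although no sample size separates age from imaging site. Do temperature, saline or cell type differ? No, all are held constant.

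Should two soluble proteins then give the same ratio everywhere? Roughly, but I cannot assume the measurements will agree. Somata lie within the nerve cord, where green and red light may be attenuated unequally, while small boutons lie on muscle with a different background. Protein reaching the terminals may also be older, so differences in maturation or turnover could matter. Does the brightness correction cover this? A fixed factor rescales all four ratios and leaves any site bias intact.

What can I conclude, then? There is little sign of change from 78 to 90 hours in somata, or from 102 to 114 hours in boutons. Whether anything changes between those intervals remains unresolved. Even a real step would lag the splicing change, because fluorescent protein accumulates.

What would I do next? I would image A3 somata at all four ages with fixed settings, adding boutons from the same larvae at 90 and 102 hours. A developmental change should raise the ratio within a compartment, whereas a site effect should separate somata from boutons at both ages. I lean only modestly toward a site effect, given how neatly the step coincides with the switch, but I am confident that the present design cannot date a change in exon choice.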